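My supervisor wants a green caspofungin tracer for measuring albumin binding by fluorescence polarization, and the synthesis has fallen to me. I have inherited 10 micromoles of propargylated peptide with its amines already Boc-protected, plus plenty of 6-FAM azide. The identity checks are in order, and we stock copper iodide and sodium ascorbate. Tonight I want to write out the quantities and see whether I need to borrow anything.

I need to borrow 2,2′-bipyridine. It is tempting to think the Boc groups have dealt with this peptide's metal binding, but ligand-free coupling can still yield nothing. The likely culprit is copper held among the remaining hydroxyl and amide groups. That explanation is unproven and results differ between groups, so I'll first compare two tiny aliquots, one lacking ligand.

At full scale, I need 1.25 mL of DMF, 20 micromoles of azide and an argon atmosphere. I'll premix 2 micromoles each of copper(I) iodide and bipyridine, then add that with 4 micromoles of ascorbate. Those three amounts are only opening estimates.

LC-MS at two hours decides whether I stay at room temperature or heat to 60°C. If it stalls, I'll try a simple alkyne with and without my peptide to distinguish catalyst trapping from bad reagents or air.

When the expected mass appears, I'll run C18 with 10–90% acetonitrile in water containing 0.1% TFA. Two hours in concentrated hydrochloric acid and isopropanol (1:3) at room temperature should remove the Boc groups, and then I'll purify again.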